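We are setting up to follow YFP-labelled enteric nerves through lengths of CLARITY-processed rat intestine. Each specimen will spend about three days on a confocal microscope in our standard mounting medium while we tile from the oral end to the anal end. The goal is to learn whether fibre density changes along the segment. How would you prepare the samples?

Mounting as usual and scanning straight through would let any fading masquerade as sparser innervation downstream. EDTP (Quadrol) reduces GFP fading in aqueous-cleared mouse cord, but YFP in CLARITY gut needs its own test. Place neighbouring slices in fresh medium with and without 1% (w/w) EDTP. Image identical fields at fixed settings after one hour, then after three days and your full light dose. Divide final by one-hour signal to exclude early brightening. Adopt EDTP if treated slices retain a greater fraction. Otherwise, cut illumination or scan time, keeping EDTP only if added brightness permits lower exposure.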